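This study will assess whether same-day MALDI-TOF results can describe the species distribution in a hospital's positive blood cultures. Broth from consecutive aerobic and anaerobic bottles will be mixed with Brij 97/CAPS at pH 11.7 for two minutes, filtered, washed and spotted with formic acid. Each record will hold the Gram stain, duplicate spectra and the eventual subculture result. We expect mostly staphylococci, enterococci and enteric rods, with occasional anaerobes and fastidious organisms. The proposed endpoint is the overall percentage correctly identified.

Filtration follows a strongly alkaline detergent here, so any bacterium that the buffer breaks open can be washed away. This reportedly explains why Cutibacterium acnes can fail entirely, despite its thick wall, and why Neisseria meningitidis often fails. Formic acid cannot restore lost material, and a pooled percentage dominated by common species would conceal the gap.

The primary endpoint will therefore be agreement for each species: correct direct identifications divided by bottles yielding that species on subculture, with unidentified bottles kept in the denominator.

Because evidence is limited and varies between laboratories, we will first test each important species in seeded bottles containing blood. Escherichia coli will be the positive control, and colony spectra will confirm database coverage. Wall type will exempt no species.

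After repeated failures, equal portions of a blood-free suspension will receive buffer or saline before filtration. We will compare spectra and calculate relative recovery microscopically, as cells retained after buffer divided by cells retained after saline. Species failing only with buffer will be reported from subculture of untreated broth, incubated anaerobically for C. acnes.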